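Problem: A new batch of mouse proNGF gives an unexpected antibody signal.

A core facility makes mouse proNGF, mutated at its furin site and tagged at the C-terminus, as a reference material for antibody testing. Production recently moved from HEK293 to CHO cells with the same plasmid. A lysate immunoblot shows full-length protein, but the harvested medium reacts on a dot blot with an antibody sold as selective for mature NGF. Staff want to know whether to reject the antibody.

Check the reference material first, because a mutant that stays intact in one host may be cut by another host's proteases. Human GDF15 R193A behaves this way, resisting cleavage in SW480 while giving mature-sized protein in Caco-2, possibly at a second motif at residues 209–212. That explanation is unproven, and the example cannot predict what CHO cells do to NGF. Find out as follows.

1. Map every place in the mutant precursor where two arginines flank two other residues, continuing through the mature domain. These are potential convertase sites, though some may be buried.

2. Multiply each predicted fragment's length by 0.11 kDa per residue and add tag and glycan masses. Note which fragments keep the tag and the antibody's epitope. Cuts close to the original site can mimic mature NGF.

3. Transfect both hosts with empty vector, wild type and mutant. HEK293 can be the resistant control if its medium confirms that the mutation works there. Detect the tag to exclude endogenous protein.

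4. Run conditioned media on a reducing immunoblot. A dot blot cannot separate the forms, and a lysate can show intact precursor even when the secreted protein is cleaved.

5. Divide the mature signal by the combined mature and precursor signals. Judge the mutant against wild type in the same host, since normal processing varies. Remember that matrix-bound precursor is missing from medium and can exaggerate the fraction.

6. If a mature-sized band appears, test a convertase inhibitor and a metalloproteinase inhibitor in different wells. Confirm a suspected site by N-terminal analysis or by adding a second mutation, making sure that secretion survives the change.

7. Ascribe the antibody signal to precursor binding only if mature protein is negligible in the batch. Otherwise, return to a validated host or redesign the construct, and then retest the antibody.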